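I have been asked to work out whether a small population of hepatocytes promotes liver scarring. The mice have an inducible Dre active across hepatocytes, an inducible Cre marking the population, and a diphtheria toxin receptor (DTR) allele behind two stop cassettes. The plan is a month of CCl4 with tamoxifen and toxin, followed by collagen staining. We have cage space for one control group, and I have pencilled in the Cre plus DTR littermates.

That Dre covers the whole lineage. With Alb-DreERT2 and Rosa26 DTR, this regimen leaves very mild zone 1 and 2 fibrosis, with or without p16-CreERT2. Mice lacking Dre don't develop it, so if our lines behave similarly, my pencilled control would make me blame ablation for the extra scar. I'll pilot a few Dre plus DTR mice on our full schedule, half on toxin and half on vehicle, beside toxin-treated Dre-negative mice, scoring Sirius red blind by zone. Sharing any background ought to make for a fairer comparison, so my one control will be Dre plus DTR littermates given tamoxifen and toxin.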